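A tracking marker is supposed to tell you which engineered T cells carry a new receptor. Since both come from one transcript, that seems safe. Yet the marker can be plentiful and the receptor almost absent, for reasons still unknown.

A blot for the subunit MT-CO2 is supposed to report on respiratory complex IV. With faulty mitochondrial ribosomes, the band can hold steady, possibly because the protein turns over slowly, while activity falls. Each test confirms one thing and gets credit for more.

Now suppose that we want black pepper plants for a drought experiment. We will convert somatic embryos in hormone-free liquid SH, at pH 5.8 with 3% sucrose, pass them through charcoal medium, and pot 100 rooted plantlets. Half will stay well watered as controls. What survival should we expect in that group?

You may want to say all fifty, but we have enrolled them on a visible sign, and signs can outlast function. Having a root corresponds to the marker or band, and supporting a plant in soil corresponds to the working receptor or enzyme. Expect about half the controls to die in hardening, and similar losses in the other group could be blamed on drought.

In pepper, the conversion sugar largely decides this. Sucrose makes feeble taproots, while glucose makes stout ones, with about 99% survival in a controlled room. Substitute 30 g/L glucose for all the conversion sucrose, pot directly after a month, keep the plants bagged for 15 days, and then assign treatments.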